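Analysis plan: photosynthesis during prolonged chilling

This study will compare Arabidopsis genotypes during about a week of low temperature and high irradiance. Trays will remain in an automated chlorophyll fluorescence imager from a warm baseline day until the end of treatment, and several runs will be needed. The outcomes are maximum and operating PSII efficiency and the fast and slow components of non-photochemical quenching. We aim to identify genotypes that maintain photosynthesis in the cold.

Every outcome requires saturating pulses on plants whose repair processes are slowed for days. Although the added light is negligible, imaging more than once an hour can cause substantial inhibition resembling cold injury. We will therefore accept coarser curves and space daytime measurements 60 minutes apart. Each will be followed by only two minutes of darkness before the Fm″ pulse, because extended interruptions may also stress plants.

Predawn images will provide Fv/Fm = (Fm − Fo)/Fm. Daytime images will provide ΦPSII = (Fm′ − F′)/Fm′, fast NPQ = Fm/Fm′ − Fm/Fm″ and slow NPQ = Fm/Fm″ − 1. Slow NPQ will not be attributed solely to photoinhibition.

Support for the hourly limit is anecdotal, so the first analysis will test it. Controls will share the cold and light but be imaged only before dawn, apart from one terminal ΦPSII reading. A deficit in daily Fv/Fm or terminal ΦPSII among routinely imaged plants will trigger a longer interval.

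Reference lines will appear in all runs, and genotype comparisons will be flagged as unreliable wherever run variance dominates.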